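A treatment can change a reading by changing the means of obtaining it.

Destroying the gene-activating proteins CBP and p300 can raise the output of an introduced gene. If we then measure how much of its product binds chromosomes, the surplus may conceal weaker binding, making the destroyed proteins seem unnecessary.

Similarly, certain luminescent sensors glow when cells make a DNA damage signal. Strong peroxide provokes that signal but suppresses the glow, possibly by oxidative interference with the light-producing reaction. In both cases, the assay itself differs between treated and untreated cells.

**Exercise**

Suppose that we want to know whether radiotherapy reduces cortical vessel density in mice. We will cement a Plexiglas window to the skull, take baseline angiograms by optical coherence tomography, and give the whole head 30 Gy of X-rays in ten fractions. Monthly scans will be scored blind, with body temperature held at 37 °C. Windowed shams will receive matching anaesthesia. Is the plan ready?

**Solution**

The treatment passes through something on which every later measurement relies, so the groups may end up being measured differently. Here radiation is the treatment, and the window, like the introduced gene or luminescent sensor, is wrongly assumed to be constant. Limited experience in wide-field imaging indicates that this regimen can spoil cemented Plexiglas windows, for unknown reasons. Tomography may suffer too, with obscured vessels counted as lost. Neither baselines nor shams include an irradiated window.

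An introduced gene can be turned down to match its control, but there is no comparable adjustment for blur. Unless you first show that exposed and sham windows stay equally clear in living mice throughout follow-up, irradiate before implanting. Replace the baseline with a randomised, age-matched, unirradiated cohort. Fit both groups' windows once scalp and weight permit, provisionally 7–14 days after treatment, and scan at equal window ages.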